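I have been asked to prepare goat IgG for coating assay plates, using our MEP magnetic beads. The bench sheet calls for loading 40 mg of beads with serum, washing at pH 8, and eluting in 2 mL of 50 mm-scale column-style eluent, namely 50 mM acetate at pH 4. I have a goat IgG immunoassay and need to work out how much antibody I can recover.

That makes 20 mg/mL of beads, where such weak buffer could leave most IgG attached. Acetate strength and bead concentration may count for more than extra acidity. I will keep pH 4 and the same volume, but mix for ten minutes in 0.5 M total acetate. For rabbit antibody, that can lift release from below a fifth to around three quarters, with more contaminants. Goat may differ, and laboratories disagree, so I will test 0.05–1 M on aliquots, assay IgG, check albumin on a gel, and adopt the weakest adequate buffer.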